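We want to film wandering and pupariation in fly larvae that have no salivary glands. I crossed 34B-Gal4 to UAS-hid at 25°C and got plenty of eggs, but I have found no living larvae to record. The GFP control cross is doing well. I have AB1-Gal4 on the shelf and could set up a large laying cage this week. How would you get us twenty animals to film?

I would order hsp70-Gal4, specifically a GawB-derived line. Both your drivers, like C147 and T155, are lethal with hid, most likely from expression beyond the glands, so a cage is unlikely to help.

Left unshocked, the hsp70 line drives expression in the salivary glands and spares the animal. Mate it to UAS-hid plus UAS-nuclear-GFP, and confirm that the glands visible in reporter-only larvae are missing. Raise the offspring to pupariation on fresh, damp yeast paste at 25°C. Check that your filming lights keep the arena below 30°C, since overheating can trigger widespread killing.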